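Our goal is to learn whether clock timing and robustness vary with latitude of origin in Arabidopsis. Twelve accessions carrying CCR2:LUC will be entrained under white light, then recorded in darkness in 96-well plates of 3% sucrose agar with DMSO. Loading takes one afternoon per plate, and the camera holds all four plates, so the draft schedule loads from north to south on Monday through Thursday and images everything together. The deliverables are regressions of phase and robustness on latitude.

Schedule. The draft would build a latitude trend into the data. Over one to three extra light/dark cycles in wells, Arabidopsis rhythms subsequently recorded in darkness become progressively weaker and later. Monday's northern accessions would gain roughly three hours of delay, and about a quarter of their seedlings would be expected to fail fitting. Because waiting would track latitude, regression could not cleanly separate them.

We will therefore sow separately for each run, entraining on growth plates in 12 h light/12 h dark at 22°C. Seedlings will enter the wells at six days old, in the second half of the day, and recording at 21°C will begin that dusk.

Scoring. We will fit traces by FFT-NLLS and measure robustness as relative amplitude error (RAE), where higher is less reliable. Failed fits receive an RAE of 1, since excluding them flatters weak accessions. Each accession's all-seedling mean will appear beside its fitted-only mean and failure percentage.

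Model. We will regress accession means for phase and all-seedling RAE on latitude, using four separate same-day runs that each contain all twelve accessions.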